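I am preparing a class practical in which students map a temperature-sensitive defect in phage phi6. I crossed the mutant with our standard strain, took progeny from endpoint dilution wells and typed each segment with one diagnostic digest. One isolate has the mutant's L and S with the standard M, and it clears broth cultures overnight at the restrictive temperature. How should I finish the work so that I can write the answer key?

Most people would repeat the digest and write down M. However, a dilution well can receive several phages, and digests can repeatedly overlook a sizeable minority carrying standard L or S. Overnight growth lets that minority, or a revertant, clear the culture.

Sequence every segment of the tested lysate and both parents. Look for double peaks wherever the parents differ, and for new substitutions. Then pick several fresh plaques, genotype them and retest each. Write M in the key when those subclones, an independently made reassortant and the reciprocal combination all support it.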